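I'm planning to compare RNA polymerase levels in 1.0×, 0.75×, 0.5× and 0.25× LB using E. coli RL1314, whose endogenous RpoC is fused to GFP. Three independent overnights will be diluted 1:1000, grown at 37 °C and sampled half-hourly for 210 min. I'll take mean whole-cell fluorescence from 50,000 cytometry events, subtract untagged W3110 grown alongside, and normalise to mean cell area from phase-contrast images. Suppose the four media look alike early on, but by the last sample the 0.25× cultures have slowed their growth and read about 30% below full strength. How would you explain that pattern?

Diluting LB mainly changes how long the food lasts. After a 1:1000 inoculation, sparse cells have enough preferred amino acids in all four media, so they should start alike. The 0.25× cultures deplete these first, ppGpp rises, growth slows and new polymerase synthesis falls. Continued division then spreads the existing enzyme among smaller cells.

If that reading were wrong despite a clean W3110 subtraction, one hidden cause could be GFP cleaved from RpoC, since cytometry counts free and attached tag alike. Cleavage alone conserves fluorescence, though, so it cannot create a drop. To produce yours, free GFP would have to supply roughly a third of the full-strength signal and be largely absent at 0.25×. That is unlikely for a functional fusion to a stable, essential subunit. If starvation increased RpoC degradation and left GFP behind, you would underestimate the decline. Slower growth also gives GFP more time to mature, which works in the same direction.

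The other step your control cannot check is the area normalisation. Total fluorescence scales with concentration times volume, so fluorescence per projected area scales roughly with concentration times cell width. Explaining the whole result this way would require cells about 30% thinner. Cells leaving rapid growth mostly shorten, and your full-strength cultures will also be shrinking by 210 min, so my rough expectation is a width difference of 5 to 15%. That would leave a concentration drop of about 18 to 26%. You can check this from the images you already plan to take.

The likeliest explanation is therefore a real fall in RNA polymerase abundance as the 0.25× cultures run short of nutrients and leave rapid growth earlier. Report it as about 30% less RpoC-GFP signal per unit area, with the fall per volume probably somewhat smaller. I would expect 0.5× and 0.75× to diverge later, in that order.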